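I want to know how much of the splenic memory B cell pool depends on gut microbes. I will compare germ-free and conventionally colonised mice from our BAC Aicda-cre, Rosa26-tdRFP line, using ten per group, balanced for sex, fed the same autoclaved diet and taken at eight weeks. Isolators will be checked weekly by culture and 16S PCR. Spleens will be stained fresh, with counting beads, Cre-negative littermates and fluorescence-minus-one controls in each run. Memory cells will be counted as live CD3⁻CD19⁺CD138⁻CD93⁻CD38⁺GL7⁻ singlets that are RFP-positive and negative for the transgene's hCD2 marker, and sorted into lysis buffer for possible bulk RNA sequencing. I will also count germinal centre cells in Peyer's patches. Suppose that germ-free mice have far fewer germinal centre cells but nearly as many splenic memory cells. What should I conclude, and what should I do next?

The tempting reading is that most splenic memory is independent of gut microbes, but a pool's size need not track its supply. If survival signals or space cap the numbers, a trickle of cells responding to food or self antigens could fill the room normally taken by microbially induced clones. Equal counts could then hide very different populations.

The opposite problem worries me more at eight weeks, when unimmunised mice have had little time to accumulate true memory. RFP records any past Cre expression, including brief activity during development or activation outside germinal centres. My gate removes transitional cells, plasma cells and cells currently expressing the transgene, but naive follicular, marginal zone and B-1 cells can all pass it. Labelling just one percent of forty million B cells would give 400,000 apparent memory cells, enough to conceal a large loss of real ones. Some labs find substantial labelling during development, while others find little. I do not know the rate in our line, and neither Cre-negative littermates nor fluorescence-minus-one controls can reveal it, because the RFP would be real.

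Contamination is an unlikely explanation given weekly testing and the fall in Peyer's patch germinal centres. Diet and sex are matched, and beads prevent frequencies from masquerading as counts. Still, the germinal centre result only shows that the gut response changed, without establishing where the splenic cells came from.

I will conclude only that the number of resting, RFP-marked splenic B cells is largely preserved without microbes. Next I will use the sorted lysates for heavy-chain repertoire sequencing with molecular identifiers, in place of bulk expression profiling, comparing isotype and mutation load per mouse. Mostly unmutated IgM and IgD in both groups would mean that my count cannot be taken as memory. Selective loss of mutated or switched sequences, especially IgA, would identify a microbe-dependent component, while their preservation would support memory forming without live microbes.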